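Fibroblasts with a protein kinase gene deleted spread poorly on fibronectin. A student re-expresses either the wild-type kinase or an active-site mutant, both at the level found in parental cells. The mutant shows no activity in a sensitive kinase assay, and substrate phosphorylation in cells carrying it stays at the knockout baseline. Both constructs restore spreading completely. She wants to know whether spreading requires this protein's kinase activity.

Start from what produces a rescue. A construct restores spreading only if it supplies everything that spreading needs from the protein, which might include catalysis, partner binding or a particular conformation.

An active-site substitution removes catalysis and may damage the other properties too. A failure to rescue therefore has two possible origins: catalysis was needed, or something else was needed and was lost along with it. Separating those origins takes variants inactivated by independent routes, such as a single activator-contact substitution in another domain.

Her mutant, however, rescued. Whatever the substitution damaged, spreading did not need it, so there is no failure to explain.

What remains is to ask whether activity could have come from somewhere. The deletion excludes endogenous enzyme. The kinase assay and the cellular substrate both argue against residual activity, and expression at the parental level guards against an excess of weak enzyme doing the job.

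She should make the usual comparison of knockout, wild-type and mutant spreading across independent experiments, and report that kinase activity appears dispensable under these conditions. Her two constructs are enough.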